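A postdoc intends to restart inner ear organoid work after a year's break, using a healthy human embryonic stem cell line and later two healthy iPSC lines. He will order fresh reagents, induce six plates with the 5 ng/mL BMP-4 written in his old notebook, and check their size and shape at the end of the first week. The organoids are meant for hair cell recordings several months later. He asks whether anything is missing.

Titrate the fresh BMP-4 before committing six plates to it. The notebook records what worked with an earlier lot, and the dose for another can reportedly differ as much as sixteenfold. That might reflect the protein's activity, or how it is dissolved and kept. Either way, a wrong dose could cost him months.

He should form 3,500-cell aggregates from the embryonic line two days ahead. On day 0, they go into E6 with 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2, divided among 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL BMP-4. These culture conditions matter because the thickness target below is tied to them.

His inspection needs to move to day 3 and focus on the outer epithelium. In about half of lines, waiting longer leaves the aggregates too dense to reveal it, and size and shape are less consistent guides across lines. He should photograph around ten aggregates at each dose, measure the layer at three points on each, and average the values. The provisional choice is the dose giving about 36 µm, with 30 to 42 µm acceptable. If the layer is thicker he needs more BMP-4, and if it is thinner he needs less.

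He should discard none of the groups yet. Labs have not all found the same thing, so the target needs confirming in his hands. On day 21, he should stain each group for CDH1, TFAP2A and SOX10, count the aggregates containing positive otic vesicles, and see whether the best group was near 36 µm. If the two readouts disagree, staining decides.

The iPSC lines need not start from scratch, because one dose from a given lot works across a range of healthy lines. He can begin them at the chosen dose and verify each on day 21. The six production plates should go ahead at the concentration that staining selects.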